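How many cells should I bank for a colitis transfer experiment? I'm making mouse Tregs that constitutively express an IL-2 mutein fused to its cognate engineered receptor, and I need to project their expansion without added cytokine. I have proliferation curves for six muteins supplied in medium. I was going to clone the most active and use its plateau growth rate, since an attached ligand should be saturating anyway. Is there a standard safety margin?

Those curves come from cells that make empty receptors, display them and then meet ligand in the medium. Your cells will make receptor and ligand together, which may change how long the receptor survives to signal. The most active mutein can then behave almost like no cytokine, while a much weaker one supports growth. No safety margin covers that. Early engagement followed by degradation is a possible, untested explanation.

Settle the construct first, then measure its yield.

1. Clone muteins across your potency range, especially selective ones you had written off. Those are my provisional favorites.
2. Give each several linkers, including CD25-derived and glycine-serine types. For a gap near 41 Å, try 15–26 residues. A good ligand can fail on the wrong linker.
3. Take cytokine away, keeping starved and supplemented controls. Assay phospho-STAT5 15–18 hours after transduction and about day three. Gate on untransduced cells too, and drop designs that stimulate them.
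4. Rank by reporter-positive frequency after five days of withdrawal divided by frequency after one. Require Bcl-2 maintenance and dye dilution as well. This is the deciding step, since a construct can pass one phospho-stain and still fail to sustain cells.
5. Investigate failures before seeking tighter binding. Suspect feedback if signal peaks and falls with Socs2 and Cish raised. Suspect an upstream block if signal and both genes stay low despite transgene RNA, and stain surface versus total fusion. The reporter cannot answer that.
6. Make sure the winner responds to ordinary IL-2 and other gamma-chain cytokines. Confine it to Tregs, for example by Foxp3 knock-in, because it can worsen damage from autoreactive conventional cells.
7. Count viable engineered cells over your intended culture period in that final format, since enrichment is only relative. Divide the cells required by measured fold expansion and fractional thaw recovery.

The reversal has thin support, from a single mouse system, so keep your original candidate in the comparison.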